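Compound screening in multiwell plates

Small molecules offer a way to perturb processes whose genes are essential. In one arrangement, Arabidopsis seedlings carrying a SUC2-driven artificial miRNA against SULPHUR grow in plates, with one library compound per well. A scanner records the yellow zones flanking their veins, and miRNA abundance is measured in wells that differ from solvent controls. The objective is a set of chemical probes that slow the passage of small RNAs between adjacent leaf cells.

The choice of seedling line limits what the scanner can discover. With SUC2, miRNA enters sieve elements largely through primary plasmodesmata and is carried into young leaves. A compound could disrupt secondary plasmodesmata and still leave yellow veins. Use an ATML1-driven line instead. Its miRNA originates in the chlorophyll-poor epidermis and produces visible bleaching only after crossing secondary plasmodesmata into the mesophyll.

1. From several single-locus lines, bulk up a fertile one with clearly pale blades and green veins. Excessive expression stunts growth.
2. Verify that tagged P19, a trap for small RNA duplexes, lessens bleaching when expressed from the mesophyll CA1 promoter. Binding-defective P19 should have no effect.
3. Treat seedlings while leaves are forming. Divide chlorotic pixels by total rosette pixels, and flag partial regreening relative to solvent controls.
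4. Retain compounds that lower miRNA abundance until the tissues have been assayed separately. A mesophyll/epidermis miRNA ratio below that of solvent-treated plants suggests a transport effect. Hemizygous seedlings show what a smaller supply does by itself.
5. Establish that AGO1 loading is unaffected. The best hits preserve target repression in isolated epidermis while raising target mRNA in the whole leaf.
6. Pull down mesophyll P19 and quantify bound miRNA relative to miR159. A decrease indicates reduced delivery.
7. Test general trafficking by applying carboxyfluorescein to the upper leaf surface and measuring it at the lower one. Count plasmodesmata between layers, since primary and secondary channels within a layer look alike.

A compound may act at just one interface, so normal movement in roots or across grafts does not eliminate it. Support for this reporter comes from a small amount of genetic work, and its performance with compounds needs checking. Before running the library, confirm on a pilot plate that the scanner distinguishes the P19 seedlings from their parent.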